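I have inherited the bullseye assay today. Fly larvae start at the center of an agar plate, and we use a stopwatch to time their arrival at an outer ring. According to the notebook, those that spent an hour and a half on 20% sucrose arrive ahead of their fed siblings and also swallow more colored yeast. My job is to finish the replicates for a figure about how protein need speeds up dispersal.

What else did that syrup change? It draws water out of larvae, enough that they drink about twice as much afterward. The yeast shows that they want protein, but their hurry could come from thirst.

I'll move some from sucrose to plain water for 15 minutes, then time them against fed siblings and ones that stayed on sugar. Water alone should bring crawling back to normal. If the early arrivals disappear while protein is still missing, my figure is about water balance. I'll retest yeast feeding after water separately, since one behavior's recovery cannot vouch for another's.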